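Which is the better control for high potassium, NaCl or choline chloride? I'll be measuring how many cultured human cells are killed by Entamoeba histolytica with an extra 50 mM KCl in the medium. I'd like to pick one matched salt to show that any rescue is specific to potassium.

Use both, and don't count on either being inert. Each can block most amoebic killing at 50 mM, where NaCl can look almost as good as KCl despite being weaker. Run all three at 12.5 and 50 mM, plus wells with no extra salt. If a control rescues, get full dose curves, including potassium sulfate at half the KCl molarity, and compare the concentrations that halve killing. Claim specificity only when the potassium salts agree per unit of potassium and the controls take clearly more.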